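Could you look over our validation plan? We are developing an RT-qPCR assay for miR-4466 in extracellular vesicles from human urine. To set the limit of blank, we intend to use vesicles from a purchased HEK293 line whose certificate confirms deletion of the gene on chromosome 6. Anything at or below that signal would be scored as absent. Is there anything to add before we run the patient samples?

Use a synthetic RNA pool lacking miR-4466 as your blank. This microRNA also matches transcribed ribosomal DNA, which older assemblies mostly omit and your deletion leaves intact. Any real RNA in those vesicles would raise your cutoff and hide positives. Search a complete assembly with the mature sequence to list possible sources, then assay edited and parental vesicles against the synthetic blank. The line could still prove negative, since transcribed repeats need not produce mature RNA. Reports on such RNAs vary, and survival of miR-4466 after deletion is unsettled, so rely on that comparison.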